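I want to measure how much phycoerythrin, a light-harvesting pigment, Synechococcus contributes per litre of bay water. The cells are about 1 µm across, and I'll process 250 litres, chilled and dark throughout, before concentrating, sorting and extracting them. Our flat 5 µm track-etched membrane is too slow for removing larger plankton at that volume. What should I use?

Most people would worry about the pigment fading, but cold and darkness take care of that. I'd look at the fact that everything you measure must first get past a material you then throw away. Whatever stays on it is silently subtracted from the total. When stained bacterial films are rinsed with ethanol to measure their dye, some dye stays behind, and a real increase in staining can vanish.

Your equivalent is cells left in a replacement cartridge, probably lodged deep among its fibres. The bay would seem poorer in pigment than it is.

So don't match the old rating, or trust a twentyfold margin over cell size. Polymer cartridges rated at 20 µm, pleated ones included, can lose a third or more of these cells. Start with 35 µm pleated polypropylene, which recovers about as many as your membrane. Few products have been tried, so pump diluted culture through your rig with each filter, in replicate, counting input and output by flow cytometry. Go coarser if the cartridge falls clearly short, and recheck with a full volume of bay water.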